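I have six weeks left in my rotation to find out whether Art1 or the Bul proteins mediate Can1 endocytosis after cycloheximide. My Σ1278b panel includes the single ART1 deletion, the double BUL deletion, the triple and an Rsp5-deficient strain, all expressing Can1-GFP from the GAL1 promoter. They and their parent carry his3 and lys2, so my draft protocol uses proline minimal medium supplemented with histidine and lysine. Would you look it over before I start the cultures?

Two things need changing, and the nitrogen source matters most. Proline keeps TORC1 low, but cycloheximide then removes Can1 independently of all three adaptors. The data behind this are sparse, so keep a proline comparison if time permits. For your real test, use 10 mM ammonium sulfate at pH 6.1, where the drug still stimulates TORC1 and endocytosis requires Bul1/2.

Next, restore HIS3 and LYS2 genetically and drop the supplements. Both amino acids are weak Can1 substrates and may expose its Art1 site, as arginine does. None of the three belongs in your medium.

Grow the repaired strains on galactose, give them 3% glucose for an hour, then incubate for three hours with or without 50 µg/mL cycloheximide. Separate each cell's rim from its interior with two concentric ellipses, and divide the rim mean by the interior mean. Losing Bul1/2 should essentially prevent the fall in this ratio, while losing Art1 should barely matter. Include 5 mM arginine separately as an Art1 control.

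To identify adaptors in proline cultures, you would need ammonium as the trigger and ypt6Δ to block recycling.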